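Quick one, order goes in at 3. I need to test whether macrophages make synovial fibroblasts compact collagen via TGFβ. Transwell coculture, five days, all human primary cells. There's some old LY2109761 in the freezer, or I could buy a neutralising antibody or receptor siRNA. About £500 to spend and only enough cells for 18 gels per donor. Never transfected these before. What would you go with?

Buy the pan-TGFβ neutralising antibody 1D11 and a mouse IgG1 isotype control, both low endotoxin and azide free. It blocks all three isoforms and needs little optimisation, whereas siRNA would use up your cells before you got an answer.

Check the quantity before ordering. At 10 µg/ml, six wells of 1 ml dosed on days 0, 2 and 4 need 180 µg per donor, so 1 mg covers three donors comfortably. Compare bulk suppliers such as Bio X Cell, since small vials can swallow your budget.

I'd run six conditions in triplicate:

1. Fibroblasts with isotype give you the baseline.
2. Fibroblasts with 1D11 show how much depends on their own or serum TGFβ.
3. Coculture with isotype measures the macrophage effect.
4. Coculture with 1D11 tests your hypothesis.
5. Coculture with isotype and LY2109761 at about 2 µM gives an independent check.
6. Fibroblasts with isotype and 2 to 5 ng/ml TGFβ1, if you can borrow some, show that the cells can respond.

Match DMSO throughout and add blockers to both compartments an hour before the inserts go in. Keep serum around 1% if the macrophages tolerate it, because serum both contains TGFβ and drives compaction. Photograph daily, as differences can vanish once gels plateau, and aim for at least three donors.

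The LY2109761 is probably usable if it has stayed frozen, but check that it blocks TGFβ-induced pSMAD2 at one hour in any spare responsive cells. If it fails, SB431542 at 10 µM is a cheap replacement, and also your fallback if the antibodies exceed £500.

Don't add extra LY2109761 because it's old. Around 20 µM it can itself drive collagen remodelling through MEK and ERK, even with SMAD silent and cells healthy. The window may differ in synovial cells, so if compaction persists, titrate against it and include fibroblasts with inhibitor alone before ruling out TGFβ.

The result you want is 1D11 shrinking the gap between coculture and fibroblasts alone. That shows the effect needs TGFβ, though both blockers reach both cell types. Receptor siRNA becomes worthwhile later if you need to prove that the fibroblasts are the ones responding.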